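Glance at an awkward X-ray map, and you might decide that a trifluoromethyl group is merely rotating in the crystal. But during weeks of crystal growth in ethanol and water, that group can occasionally turn into a carboxylic acid. You would be modelling something that was no longer there. A step intended only to prepare a sample has also given it time to react. Now take that thought into enzymology.

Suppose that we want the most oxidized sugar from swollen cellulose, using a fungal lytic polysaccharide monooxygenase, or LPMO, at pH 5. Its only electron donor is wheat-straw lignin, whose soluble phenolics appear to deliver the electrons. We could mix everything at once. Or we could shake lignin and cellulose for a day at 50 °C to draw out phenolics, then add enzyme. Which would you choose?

The second route includes a long preparation, and we cannot tell a mixture to undergo only the change we want. The soak is our crystallisation, and the slurry is the compound we assume survives it. Analogy cannot give us the direction, but in this system the soak can lower the yield, even though everything stays in the tube. Unlike the chemist, we have no altered group to look for. We don't even know which solid changes.

So take the first route. Combine fresh lignin at 10 mg/mL, 2% cellulose and enzyme together. Don't soak and wash the lignin, since the remaining solid may support only traces. The evidence is thin and laboratories disagree, so try both routes in replicate, each with 24 hours of enzyme, and allow soaking only if it does at least as well.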